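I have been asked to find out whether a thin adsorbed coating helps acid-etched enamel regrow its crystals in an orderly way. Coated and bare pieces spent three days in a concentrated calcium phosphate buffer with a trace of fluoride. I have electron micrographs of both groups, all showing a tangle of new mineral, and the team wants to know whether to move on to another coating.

I can't reject the coating yet. A strongly supersaturated buffer probably precipitates by itself, burying any growth the surface directs, and trace fluoride doesn't guarantee order. Even a good template could look like this.

I'll repeat both groups in artificial saliva at 37 °C, changing it daily, and section pieces at three and six days. If the bare enamel gains little mineral, deposition is slow enough for a fair test. Then I'll look under the coating for aligned crystals continuous with the enamel. The evidence for this is narrow, so six days is only my starting point.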